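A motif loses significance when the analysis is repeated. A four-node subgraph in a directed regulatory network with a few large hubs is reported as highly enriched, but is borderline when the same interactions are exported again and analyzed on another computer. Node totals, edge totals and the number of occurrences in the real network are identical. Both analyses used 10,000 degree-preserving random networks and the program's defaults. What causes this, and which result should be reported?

The likeliest cause is incomplete randomization. Large hubs cause many edge swaps to be rejected, so the default number may leave networks poorly mixed, and the result can then depend on the seed or the order of the exported edges. Each random network is often made from the previous one, so 10,000 can amount to far fewer independent samples, which tends to understate the spread and exaggerate significance. Neither result should be reported until it is shown to be stable.

Compare the null histograms, means and standard deviations, then run both files on one computer with at least four seeds.

- If the result follows the seed, either mixing is poor or the subgraph is so rare in the random networks that its z-score is unstable.
- If it follows the file, sort both edge lists and confirm that they are identical. If so, order matters, and more swaps or a different sampler are needed.
- If it follows the computer, the versions or defaults probably differ. Match the swap number and the handling of mutual edges and self-loops. Check also that both test the same statistic, since count and concentration (the share of all connected four-node subgraphs) can give different verdicts.

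Rerun at 10, 100 and 1,000 swaps per edge, both before and between samples, until the null distribution stops changing across seeds and input orders, using a different sampler if it never settles. Report that result with the observed count, null mean and standard deviation, settings, range across runs, and an empirical p-value corrected for multiple testing, because hubs skew the counts and make z-scores misleading. If it is then borderline, report it as borderline. If runs still disagree, report its significance as unresolved.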